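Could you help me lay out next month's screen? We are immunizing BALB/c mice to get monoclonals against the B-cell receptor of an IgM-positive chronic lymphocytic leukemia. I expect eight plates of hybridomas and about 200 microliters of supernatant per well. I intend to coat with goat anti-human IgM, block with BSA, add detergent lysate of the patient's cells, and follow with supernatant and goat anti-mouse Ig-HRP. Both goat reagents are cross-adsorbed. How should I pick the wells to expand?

Build the screen so that it can tell binding from mere IgM secretion. With this sandwich, mouse clones that make IgM come up positive across the board, despite the cross-adsorption. Expanding every colored well would carry those false hits forward.

1. Before the fusion, obtain an irrelevant mouse IgM and an irrelevant mouse IgG. Dilute them in culture medium to the levels you expect in supernatants, and take them through every step, with and without leukemia lysate. The IgM is the essential control, as a clean IgG well will not reveal this problem.

2. If the IgM gives signal, prepare a second set of plates for detection with protein G-HRP. Order F(ab')2 goat anti-human IgM for their coat. Your intact goat antibody would itself bind protein G.

3. On screening day, divide each supernatant between the two assays. Using 50 microliters for each leaves some for follow-up. The protein G assay detects neither the patient's IgM nor mouse IgM, so expect all IgM clones to vanish from it. That includes any real IgM binders, which is the price of this approach.

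4. Give the original assay a full set of plates. Anti-mouse Ig picks up the range of mouse subclasses better, and relying on protein G alone could cost you a useful IgG.

5. Isotype every hit and repeat it without lysate. Keep feeding the wells that were positive only with anti-mouse Ig until you have their isotypes, since weakly detected IgGs may be among them.

You do not have to establish where the false signal comes from. It could be residual recognition by the goat serum or IgM sticking to the plastic or proteins in the well, and this plan handles both.

Expand the IgG clones whose signal requires lysate, and take them into specificity tests against IgM from other donors.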